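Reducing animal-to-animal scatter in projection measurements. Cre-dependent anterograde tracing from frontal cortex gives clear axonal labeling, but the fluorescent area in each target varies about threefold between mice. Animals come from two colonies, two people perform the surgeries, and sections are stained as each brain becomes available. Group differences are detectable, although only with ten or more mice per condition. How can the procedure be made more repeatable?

The largest source of scatter is probably the number and position of neurons transduced, so start by normalizing each target to its own injection. Count labeled somata in a regular series through the site, then express axonal signal per labeled neuron or as a fraction of total projection signal. Try this on existing images, and plot the remaining variation by surgeon, colony and staining date to see which matters.

For new animals, use one aliquoted virus lot and a fixed volume, such as 100 nl at 20 to 50 nl/min, waiting ten minutes before withdrawal. Have both surgeons match their skull leveling and depth reference using dye injections. Keep age and survival time constant, and set placement exclusions before unblinding. Balance conditions across surgeons and colonies, and confirm that both colonies have the same Cre allele and zygosity.

Stop staining brains as they arrive. Standardize postfixation, store sections in cryoprotectant at −20 °C, and stain mixed batches that each include reference sections from one brain. Image with fixed, nonsaturating settings. Fluorescent area is very sensitive to brightness, so threshold against local background or measure skeletonized axon length.

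Include surgeon, colony and batch in the analysis, and recalculate power before reducing numbers. Cutting the standard deviation by 30% roughly halves the mice required.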